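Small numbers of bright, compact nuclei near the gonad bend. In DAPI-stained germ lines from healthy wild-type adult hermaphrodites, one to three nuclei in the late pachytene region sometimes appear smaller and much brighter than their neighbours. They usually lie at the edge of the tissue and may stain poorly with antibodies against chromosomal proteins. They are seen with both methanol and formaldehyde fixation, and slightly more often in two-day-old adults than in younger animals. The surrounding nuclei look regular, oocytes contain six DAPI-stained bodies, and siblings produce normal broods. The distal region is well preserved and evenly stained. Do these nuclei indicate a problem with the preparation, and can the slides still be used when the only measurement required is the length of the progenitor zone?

These nuclei do not indicate a preparation problem, and the slides are fine for measuring the progenitor zone. They are almost certainly germ cells undergoing physiological apoptosis, which normally occurs in late pachytene near the bend. Their chromatin condenses, making them small, bright and often poorly stained by antibodies, and they lie at the edge because the surrounding sheath cells engulf them. One to three per arm is normal, as is a modest increase with age.

The progenitor zone is at the distal end, well away from these cells, and can be scored as usual:

1. Collect z-stacks through the distal gonad at about 0.5 µm steps with a 40x or 63x objective, using arms with an intact tip.
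2. Count cell diameters from the distal tip to the first row containing two or more crescent-shaped nuclei. About 20 rows is typical for wild-type young adults at 20°C.
3. Count along both edges and average the values, taking care not to mistake mitotic figures for crescents.
4. Score about 15 to 20 arms per condition, ideally blind and across independent preparations.

Compare animals of the same age, commonly 24 hours after mid-L4, because the zone shortens as adults get older. The one-day and two-day samples should therefore be analysed separately.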